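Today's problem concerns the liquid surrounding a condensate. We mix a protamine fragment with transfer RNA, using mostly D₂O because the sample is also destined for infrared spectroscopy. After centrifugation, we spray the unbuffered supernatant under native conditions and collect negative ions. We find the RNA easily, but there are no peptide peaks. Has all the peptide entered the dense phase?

To find out, make the same sample in H₂O and spray it under identical conditions. You need that comparison because D₂O does more than shift masses. In negative mode it can make a peptide undetectable while barely touching RNA, most likely through heavy sodium attachment. Evidence comes from only a few molecules, so test yours. Peptide peaks that return in ordinary water undermine the claim of complete uptake. You can also recover part of the signal with tips about 1 µm across, added ammonium acetate, or source activation, which risks disrupting complexes.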